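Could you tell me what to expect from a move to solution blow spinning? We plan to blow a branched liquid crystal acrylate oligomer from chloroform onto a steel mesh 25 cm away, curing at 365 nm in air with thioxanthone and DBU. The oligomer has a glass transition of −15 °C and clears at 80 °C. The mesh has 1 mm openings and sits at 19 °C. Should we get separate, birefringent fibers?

Your fibers will arrive soft, and will hold their structure only once a reaction has set them. Whenever that is so, the product records how far the material flowed before it gelled. A low temperature slows the flow, but it also prolongs the wait, and generic activation energies can't reliably tell you which matters more.

On your mesh, acrylate crosslinking has to outrun both fusion at the crossings and the loss of mesogen order. I suspect you will see merged, weakly birefringent fibers, and you might blame the air jet for drawing them too little.

When this chemistry is electrospun, warming the collector to about 50 °C can improve both definition and alignment, probably because curing gains more than flow does. That evidence is qualitative, and your air stream changes drying and oxygen supply, so it needs checking on your instrument. Collect one mat as planned and another with an infrared lamp holding the mesh near 50 °C, measured with the air running. Wash both in dichloromethane, then compare shape by electron microscopy and alignment by polarized microscopy. If the benefit carries over, the warm mat should be the better one.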